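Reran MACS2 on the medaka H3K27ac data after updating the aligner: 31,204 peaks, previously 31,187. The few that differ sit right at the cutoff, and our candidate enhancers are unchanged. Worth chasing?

No, it isn't worth chasing. A net change of 17 peaks in about 31,000 is roughly 0.05%, and is just what you'd expect from an aligner update. A few reads get placed or scored differently, which nudges borderline regions across the MACS2 threshold. Your candidate enhancers are unchanged, so your conclusions stand.

I'd use the new run and do a little housekeeping:

- Record the aligner and MACS2 versions, their parameters and the medaka assembly, so that the methods match the final peak set.
- Use the same aligner version for every sample in a comparison, including the inputs.
- Archive the old peak file, and make the final counts and figures from the new one. MACS2 numbers its peaks sequentially, so the names will have shifted, and you should match your candidates by coordinates.

If the figures are already finished using the old alignment, it is equally fine to keep that version and report it. Either way, you can carry on with the candidates.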